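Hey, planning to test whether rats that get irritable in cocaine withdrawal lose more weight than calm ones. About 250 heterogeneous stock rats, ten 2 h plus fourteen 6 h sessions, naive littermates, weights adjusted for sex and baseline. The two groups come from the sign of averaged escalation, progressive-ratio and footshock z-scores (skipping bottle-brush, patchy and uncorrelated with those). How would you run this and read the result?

Start with what puts a rat in each group. Escalation measures growth in intake, progressive ratio measures motivation, and footshock measures persistence despite punishment. Their average is a reasonable addiction-like index, and leaving out bottle-brush would mostly reshuffle rats near the cutoff, which matters little if addiction severity is your question.

But your question is about irritability, and bottle-brush is your only measure of it. Since it is uncorrelated with the other three, your high and low groups should contain about the same mix of irritable and calm rats. Even a strong link between irritability and weight loss could then give no group difference. The index would have to track irritability closely to stand in for it, and your data say it doesn't. Meanwhile, the high group will have taken more cocaine, which itself affects feeding and weight gain, so you could get a clear difference that has nothing to do with irritability.

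The patchy scores are more manageable. Missing whole cohorts mainly costs precision, whereas skipping rats that were hard to handle would bias the result, so check why they are missing. Roughly 85 scored rats would give 80% power for a correlation of 0.3.

I would run this on the rats with bottle-brush data, using withdrawal irritability as a continuous predictor, ideally accounting for each rat's pre-cocaine score. Model weight at a fixed withdrawal time, adjusting for sex, baseline weight, cohort and cocaine intake. If you mean loss during withdrawal specifically, use weight at the last session as the baseline. The naive littermates will show how much growth to expect over that interval. If too few rats have scores, collect them in further cohorts. The split you proposed can only tell you whether weight differs with addiction-like behaviour, and neither a positive nor a null result from it answers the irritability question.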